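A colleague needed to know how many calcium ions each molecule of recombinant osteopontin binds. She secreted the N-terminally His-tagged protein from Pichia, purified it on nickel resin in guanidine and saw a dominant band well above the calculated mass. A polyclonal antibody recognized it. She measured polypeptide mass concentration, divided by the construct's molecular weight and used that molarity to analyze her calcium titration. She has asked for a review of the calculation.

The molarity assumes a complete chain, which has not been shown. Osteopontin is disordered and rich in serine, so yeast may both cleave and O-mannosylate it. A glycosylated fragment can run above the whole protein's calculated mass. It can also copurify without a tag in guanidine, probably through clustered native histidines, though that mechanism is unproven.

If her chains are half the assumed mass, she has twice as many molecules as she thinks, and her calcium count per molecule is twice too high. Some binding sites may also be missing.

She should first obtain Edman starts for every major band, including the highest. Multiplying the residues from each start to the construct's end by 110 Da gives an approximate ceiling on polypeptide mass. She should then compare anti-His and anti-osteopontin blots, ideally with a C-terminally tagged version too, and inspect a stained gel for small fragments.

No fixed factor converts gel position into length. She can report a stoichiometry for whole osteopontin once she has a preparation with both ends verified.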